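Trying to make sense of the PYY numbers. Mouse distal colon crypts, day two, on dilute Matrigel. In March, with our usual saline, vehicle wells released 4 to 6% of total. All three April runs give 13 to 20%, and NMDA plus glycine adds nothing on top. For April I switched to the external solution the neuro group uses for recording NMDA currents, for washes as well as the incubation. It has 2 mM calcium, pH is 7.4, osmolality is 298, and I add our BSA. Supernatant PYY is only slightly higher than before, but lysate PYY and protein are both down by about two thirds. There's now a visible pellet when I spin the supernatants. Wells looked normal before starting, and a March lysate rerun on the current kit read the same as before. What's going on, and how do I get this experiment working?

Your cells are probably detaching because NMDA recording solutions usually omit magnesium, which integrins need even with calcium present. Losing two thirds of the lysate alone turns 5% release into about 14%, so April's runs can't tell you whether NMDA works.

1. Check the recipe, then compare March saline with April solution, with and without 1.2 mM MgCl2. Rescue by magnesium confirms it.
2. Keep magnesium in washes and stimulation, as crypts can lift quickly without it. To reduce NMDA block, pilot 0.6, 0.3 and 0.1 mM for the stimulation, choosing the lowest that preserves attachment and basal release. Lyse any pellet and count its PYY in the total.
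3. If cells still lift, keep 1.2 mM throughout and try relieving the block with modest depolarisation, using KCl-matched controls. Some block remains, so a negative result won't exclude functional receptors.
4. If magnesium doesn't rescue them, check for missing glucose and return to March saline.

Include forskolin/IBMX as a positive control and AP5 to confirm any NMDA response.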